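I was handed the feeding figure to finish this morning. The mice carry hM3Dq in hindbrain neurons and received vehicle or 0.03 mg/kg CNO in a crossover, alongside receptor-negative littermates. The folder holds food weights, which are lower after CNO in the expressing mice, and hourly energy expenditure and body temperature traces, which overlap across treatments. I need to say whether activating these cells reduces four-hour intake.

Food intake falls when a mouse's whole metabolism slows, as well as when its appetite drops. That matters when strong activation, typically around 1 mg/kg CNO, produces a torpor-like state with cooling and reduced expenditure. These animals received about a thirtieth of that dose, and both measures follow vehicle hour by hour, so I have no reason to titrate further. I'll run the ordinary comparison, testing the treatment-by-group interaction with mouse as a random effect. If it holds, I'll write that activation reduces intake.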